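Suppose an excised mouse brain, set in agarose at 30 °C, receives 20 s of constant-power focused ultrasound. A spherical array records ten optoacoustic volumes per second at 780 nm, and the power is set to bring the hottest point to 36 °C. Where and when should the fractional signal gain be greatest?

Movement is the usual worry, but an embedded brain has neither pulse nor breathing.

A subtler issue is that the light travels through the material under treatment, and any clouding would change its delivery. During brain ablation, this is probably why a coagulating core can dim while still being heated, although reports are mixed and anyone making lesions should check against histology.

That reversal requires coagulation, however, and a few seconds at 36 °C cannot coagulate brain. Illumination stays essentially steady while the Grüneisen parameter, which governs how much pressure absorbed light produces, increases with temperature.

Read the images in the ordinary way. Calculate each voxel's fractional change from baseline, and expect the greatest gain at the focus at switch-off, followed by a decline as the tissue cools.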